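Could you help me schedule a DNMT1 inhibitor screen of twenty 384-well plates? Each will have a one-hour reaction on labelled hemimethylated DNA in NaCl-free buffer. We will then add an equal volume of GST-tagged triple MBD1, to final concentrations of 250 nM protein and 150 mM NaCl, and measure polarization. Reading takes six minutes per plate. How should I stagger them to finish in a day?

The timetable assumes that a detector made of linked binding modules will ignore the starting material. Each extra module brings some affinity for features common to substrate and product, however, and together they may bind both equally. Here that common feature is probably the DNA's negative charge. Inhibited wells would polarize as strongly as uninhibited ones, and you could spend all twenty plates without seeing a real hit.

With no competitor DNA present, 150 mM NaCl can leave this reader with essentially no preference for methylation. A better starting point for your two states is 400 mM NaCl with 1.5 µM protein, six times what you planned. Since labs have had differing outcomes, put a pilot day first. Titrate reader to several micromolar against substrate and product standards, at salt concentrations from 150 to at least 400 mM. Where the dissociation constants are well separated and product still nears saturation, use reader near their geometric mean, and confirm that mixtures of 0–100% product read linearly.

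If the pilot supports those starting values, prepare enough 3 µM reader in 800 mM NaCl for the whole screen. Start plates eight minutes apart, stop each at one hour with an equal volume of that solution, and read it 10–15 minutes later. The run should take about four hours.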